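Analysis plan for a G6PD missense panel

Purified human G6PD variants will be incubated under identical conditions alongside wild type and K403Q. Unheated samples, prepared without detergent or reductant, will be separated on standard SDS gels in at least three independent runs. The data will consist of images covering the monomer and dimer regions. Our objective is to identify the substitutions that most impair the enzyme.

The primary outcome will be the share of each lane in the slowest dimer band, with an increase interpreted as impairment. Total dimer is unsuitable as a health score because active enzyme mostly dissociates on these gels, leaving only about a third as dimer. Defective structural NADP+ binding yields a distorted dimer that holds together, migrates slowly and has little activity.

We will measure four background-subtracted intensities: the monomer and the top, middle and bottom bands near 116 kDa. Each will be divided by their sum and compared with wild type by one-way ANOVA with Dunnett's test.

Variants showing both raised top dimer and lowered monomer will be flagged. Their ordering by top dimer will be provisional, since evidence for a graded relationship is thin. Variants resembling wild type will remain tied until specific activity and thermostability are measured, as milder defects often look normal.

Because other laboratories report mixed results, we will verify flags by activity assays and size-exclusion chromatography. We will also check that full denaturation removes the mobility difference.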